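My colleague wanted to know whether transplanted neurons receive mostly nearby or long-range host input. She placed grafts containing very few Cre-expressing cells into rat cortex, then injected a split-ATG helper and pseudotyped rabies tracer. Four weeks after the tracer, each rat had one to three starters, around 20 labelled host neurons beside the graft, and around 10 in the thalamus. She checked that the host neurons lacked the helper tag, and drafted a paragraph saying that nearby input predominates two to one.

First, repeat the injections in several rats with Cre-free grafts, matching batches, doses, sampling and especially the four-week wait, because background accumulates. Her tag check is insufficient: despite split-ATG design and good pseudotyping, leaked TVA admits tracer into nearby cells that never stain. These could explain much of her 20.

After confirming that control thalami are clean, she should subtract the mean control count from the nearby count alone, then divide by the thalamic count. She should repeat this per rat using the highest control count. Unless nearby cells still outnumber thalamic ones, the predominance claim should go.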